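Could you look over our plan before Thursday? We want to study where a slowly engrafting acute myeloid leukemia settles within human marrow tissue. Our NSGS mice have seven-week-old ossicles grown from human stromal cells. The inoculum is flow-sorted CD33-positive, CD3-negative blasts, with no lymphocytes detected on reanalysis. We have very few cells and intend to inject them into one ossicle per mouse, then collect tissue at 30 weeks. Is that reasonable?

Yes, go ahead with the ossicle injections. I would recommend a vein if you were using unsorted leukocytes protected only by a short OKT3 incubation. In that setting, locally delivered T cells can survive and produce graft-versus-host disease ahead of a slow leukemia. Your sort has already removed those cells, so you have no such reason to change route.

Inject the blasts as planned and note which ossicle received them. Keep up regular weights and health checks. Test blood approximately monthly for human CD45 together with CD33, CD34, CD14 and CD3. Treat 1% or more human cells with any of the first three markers as engraftment, and tally T cells separately.

At 30 weeks, or an earlier humane endpoint, assess each ossicle and the mouse marrow individually, even if blood stayed negative. Reserve some tissue to confirm patient mutations and allele frequencies in sorted blasts.

Reports on these routes are limited and mixed between laboratories, so check that CD3 stays below 1% in your own animals, and watch any exceptions more closely.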